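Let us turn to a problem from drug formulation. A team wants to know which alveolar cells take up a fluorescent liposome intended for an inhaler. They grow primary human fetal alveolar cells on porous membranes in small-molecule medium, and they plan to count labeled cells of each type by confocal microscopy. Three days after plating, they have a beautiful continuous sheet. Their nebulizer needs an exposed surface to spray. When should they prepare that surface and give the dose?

They should keep the sheet under medium until day 14, give it a week or two of air, and only then spray. If the calendar is tight, seven days of each is workable.

Why wait, when the culture looks finished? The two cell types arrive in order. Flat, type I-like cells cover the membrane first. Type II cells gather on top later, and they gather better while submerged, reaching something like a tenth of the total. Drain the surface on day 3 and you have fewer of the very cells whose uptake you hoped to measure. Their share of the captured liposomes could look small because of your culture schedule. Air does its useful work afterward, improving junctions and raising surfactant production.

Now, this schedule has a narrow evidence base, and you cannot assume it for adult or mouse cells. Even with a new fetal lot, stain submerged samples at 3, 7, 14, and 21 days. Divide HTII-280+ cells by total nuclei, multiply by 100, and confirm the rise in counts per area. When the percentage stops climbing, bring in the air.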